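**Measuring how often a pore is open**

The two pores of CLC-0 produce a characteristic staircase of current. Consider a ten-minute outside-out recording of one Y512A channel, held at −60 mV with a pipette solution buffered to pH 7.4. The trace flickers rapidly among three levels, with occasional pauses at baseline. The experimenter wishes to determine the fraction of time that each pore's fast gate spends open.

Cutting out the pauses by eye gives too low an answer. Y512A inactivates often, and slow closures shorter than 200 ms hide among the longest fast closures. Instead, graph cumulative zero-current dwell counts semilogarithmically and take the time constant of the initial line. Omit every closure to zero outlasting five such constants, roughly 50 ms. The remaining times at each level give Po = (T₁/2 + T₂)/(T₀ + T₁ + T₂). No threshold catches the very briefest slow closures, so the much cleaner C212S background is preferable when available.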